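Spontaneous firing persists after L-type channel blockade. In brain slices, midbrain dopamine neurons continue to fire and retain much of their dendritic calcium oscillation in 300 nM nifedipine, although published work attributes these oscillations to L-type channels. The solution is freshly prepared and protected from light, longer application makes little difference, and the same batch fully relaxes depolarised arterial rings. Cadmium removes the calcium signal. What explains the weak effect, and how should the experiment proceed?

The likeliest explanation is incomplete block of CaV1.3. Dopamine neurons rely on this subtype, which is less sensitive to dihydropyridines than arterial CaV1.2. Block is also favoured by sustained depolarisation, so the rings confirm that the drug is active without showing that 300 nM is enough in neurons. T-type and other calcium channels may supply part of the signal, and cadmium cannot distinguish these possibilities.

Continued firing is expected, because sodium and HCN currents can sustain pacemaking without L-type channels.

1. Record a stable baseline, then apply 0.3, 1 and 5 µM isradipine for 15 to 20 minutes each. In separate cells, test nifedipine up to 10 µM, since dihydropyridines can give different answers. Keep DMSO at or below 0.1% and run time-matched vehicle controls.
2. Measure firing and dendritic calcium together. Loss of the oscillation with both drugs, with preserved firing, supports initial underdosing. If only isradipine works, the cause could be better CaV1.3 block, T-type block or both, because micromolar isradipine also inhibits T-type channels.
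3. Repeat in 1 µM TTX to remove spike-driven calcium entry through other channels, checking that the oscillation survives before adding isradipine.
4. If a signal remains, add 1 µM TTA-P2 for T-type channels, followed by 200 nM ω-agatoxin IVA for P/Q-type channels. Also test TTA-P2 alone, since prior isradipine can mask a T-type contribution.

Should results remain ambiguous, compare block under voltage clamp from −70 and −50 mV, or use CaV1.3 knockdown, since micromolar dihydropyridines can affect other channels. Keep cell location and imaging distance consistent, as the L-type contribution differs between nigral and ventral tegmental neurons and along dendrites.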